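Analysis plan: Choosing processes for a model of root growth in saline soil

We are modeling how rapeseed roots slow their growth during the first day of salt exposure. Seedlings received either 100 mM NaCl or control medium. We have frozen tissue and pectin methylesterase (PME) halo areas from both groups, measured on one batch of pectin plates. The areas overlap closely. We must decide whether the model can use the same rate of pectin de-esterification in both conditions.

Before fixing that rate, we will split each of three independent extracts between gels with and without 100 mM added NaCl and compare halos within extracts. Salt appears to stimulate existing PME, so our overlapping areas may simply reflect extraction replacing the enzyme's ionic surroundings. We will extract in 500 mM KCl to keep NaCl out of controls, match protein and buffer volumes, and include boiled blanks. Because plates cannot establish activation in roots, we will also probe root pectin from both groups with the 2F4 antibody. If salt enlarges halos and increases wall de-esterification, the model will use separate rates.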